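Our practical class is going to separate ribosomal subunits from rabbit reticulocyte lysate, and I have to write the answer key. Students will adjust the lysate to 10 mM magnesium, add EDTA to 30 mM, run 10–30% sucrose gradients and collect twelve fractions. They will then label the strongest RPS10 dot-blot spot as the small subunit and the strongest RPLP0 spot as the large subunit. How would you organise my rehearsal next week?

Build the key around an RNA gel, because the brightest RPS10 spot may contain no small subunits at all. EDTA takes away the magnesium that keeps rRNA tightly folded. Human ribosomes appear to lose virtually all their RPS10 under these conditions, along with part of their RPLP0. Support for this is limited, and your rehearsal should establish whether rabbit ribosomes behave alike.

Run an untreated gradient beside the treated one, collecting from the very top. Extract RNA and protein from all twelve fractions of each. Label the subunits using absorbance and the 18S and 28S bands, expecting slower sedimentation after EDTA. Verify that the rRNA is undegraded and that 80S ribosomes and any polysomes have gone.

Next, run western blots of every fraction with input, since dots cannot distinguish intact protein from fragments. Full-length RPS10 above the 18S zone indicates release. Quantify it as that light signal's share of the total, after adjusting for the portion of each fraction loaded.

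Give students an antibody as a subunit marker only once you have seen it track the matching rRNA.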